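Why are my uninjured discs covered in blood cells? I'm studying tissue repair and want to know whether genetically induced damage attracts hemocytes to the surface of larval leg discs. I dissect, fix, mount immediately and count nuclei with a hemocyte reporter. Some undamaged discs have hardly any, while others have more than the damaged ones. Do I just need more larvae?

Best answer: Titrate your washes first. Unwashed discs carry erratic numbers of loose hemocytes, which can mask firmly attached recruits. After fixation, compare undamaged discs and a known recruiter across zero to five gently rotated 10-minute washes in PBS with 0.1% Tween-20. Find where controls settle low while the recruiter retains cells, typically three or four, and keep that for new samples. Controls losing more is your signal, whereas rough washing strips everything. Evidence comes mainly from cell competition and varies among labs, so verify it for injury.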